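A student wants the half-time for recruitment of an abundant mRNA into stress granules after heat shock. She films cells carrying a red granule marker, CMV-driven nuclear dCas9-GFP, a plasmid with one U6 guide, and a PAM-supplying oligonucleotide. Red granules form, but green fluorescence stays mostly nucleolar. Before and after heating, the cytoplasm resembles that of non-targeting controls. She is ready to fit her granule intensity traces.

Question 1: Can these traces give a recruitment half-time?

No. Nothing shows that the mRNA was labeled, so even a flat trace cannot demonstrate exclusion from granules.

Question 2: What probably prevented labeling?

Guide production fell short of dCas9 production. One cassette may load little of the CMV-driven protein, and the remainder accumulates in nucleoli.

Question 3: What must precede fitting?

She should place three to six full cassettes, each with its own promoter and terminator, on one plasmid, ideally lower dCas9 through inducible expression, and confirm labeling above a copy-matched control before filming again.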